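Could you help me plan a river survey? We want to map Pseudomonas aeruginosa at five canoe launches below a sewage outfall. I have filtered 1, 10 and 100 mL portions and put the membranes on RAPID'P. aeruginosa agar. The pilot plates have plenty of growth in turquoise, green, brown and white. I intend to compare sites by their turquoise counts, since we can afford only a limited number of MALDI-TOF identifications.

Widen your colour rule first. In effluent, most P. aeruginosa colonies have some brown in them, and plain blue or green ones usually belong to other species. Your turquoise map could therefore track background flora.

1. Incubate at 41.5 °C for 21 ± 3 hours and choose each site's membranes with 10–80 colonies.
2. Mark everything blue, green or brown, including blends.
3. Transfer each marked colony straight onto the same agar, with up to eight streaks per plate, and repeat the incubation.
4. Count streaks that grow in a target colour. Multiply by 100 and divide by the millilitres filtered to obtain the count per 100 mL.

The transfer matters because some unwanted organisms grow on a membrane yet fail in direct contact with the medium. With effluent, expect to discard about a quarter while keeping almost every true colony.

River water may behave differently, so spend your identification budget checking this. Identify all colonies from a few membranes, keeping non-selective subcultures of the failures. Restreaking should sharply reduce false positives while barely reducing true ones.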